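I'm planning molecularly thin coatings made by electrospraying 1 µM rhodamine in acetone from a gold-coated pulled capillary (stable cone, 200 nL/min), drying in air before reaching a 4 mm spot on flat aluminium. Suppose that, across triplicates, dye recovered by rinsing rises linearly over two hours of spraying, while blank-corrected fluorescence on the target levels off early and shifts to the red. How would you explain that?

I'll work out the coverage first. The spray delivers 0.2 pmol per minute onto about 0.13 cm², or roughly 0.01 molecules per nm² each minute if everything lands. Two hours gives about one molecule per nm², around a monolayer. But average spacing is already about 3 nm after ten minutes, within the roughly 5 nm range of energy transfer between rhodamines. Excitation can therefore reach a few weakly emitting dimers or aggregates long before the surface is full.

What differs between my two measurements? Rinsing separates the dye into dilute monomers, whereas on the target it is crowded and sits above metal, separated by only a few nanometres of oxide. Aluminium will quench it, and blank subtraction cannot correct that. Below a monolayer, however, the molecules sit at similar heights, so this should be a nearly constant factor. Dye piled higher would be quenched less, making the signal curve upward. Reabsorption could redden the emission, but a monolayer absorbs only a few percent at most, far too little to cause a plateau.

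I also wonder whether the dye is altered by oxidation at the emitter or by the measuring light. Steady spraying should damage a roughly constant fraction, which would change the slope without flattening it. Cumulative destruction sufficient to cause a plateau would also spoil the linear recovery, and rhodamine dealkylation shifts emission to the blue.

I would explain the result as steady deposition with concentration quenching. As the dye crowds together, energy migrates to dim, lower-energy aggregates or excimer-like sites, reducing the yield per molecule and reddening the remaining emission. The plateau does not mark the end of deposition or a completed monolayer. I would use the rinse assay to set loading, and treat on-target fluorescence as proportional to amount only in the earliest, unshifted range.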